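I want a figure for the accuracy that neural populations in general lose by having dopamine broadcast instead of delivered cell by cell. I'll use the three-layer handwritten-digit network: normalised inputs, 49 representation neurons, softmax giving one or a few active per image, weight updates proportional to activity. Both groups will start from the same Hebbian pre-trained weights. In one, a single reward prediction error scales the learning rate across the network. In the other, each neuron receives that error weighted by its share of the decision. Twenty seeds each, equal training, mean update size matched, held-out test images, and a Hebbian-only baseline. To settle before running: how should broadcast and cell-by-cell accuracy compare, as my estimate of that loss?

Let's write down what one neuron learns from one image. Under broadcast, its update is proportional to the reward prediction error times its own activity. Under cell-by-cell delivery, we multiply that by its share of the decision. The cost of broadcasting should come from neurons that are active, and therefore get changed, without being responsible for the outcome.

How many of those do we have? With one winner, its share is essentially one, and the other 48 neurons have almost no activity, so they barely learn under either rule. The two updates are then the same. With a few active neurons, share will largely track activity, so we mostly sharpen an already sharp allocation. Activities of 0.9 and 0.1, for example, give relative updates of roughly 0.99 and 0.01. Matching mean update size removes the overall difference in scale, and shared pre-training brings the groups closer still.

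So the softmax is already delivering the global signal to the responsible cells. Could ambiguous images rescue the comparison? They may recruit neurons voting for different digits, which leaves room for a small gap. But for that gap to represent populations generally, we would need many simultaneously active cells with differing effects on the outcome, and this architecture largely excludes that. The Hebbian-only baseline tells us whether reward modulation helps, but cannot expose the missing cost.

We should expect nearly equal accuracy, at a rough guess within a percentage point and possibly within seed variation. That near-zero difference is built into the model, so we shouldn't use it as the general loss from broadcasting dopamine. Before running, we should add a sweep of softmax temperature or active neuron count, from one winner to dense activity, and define credit by each neuron's signed effect on the output. We can then report the gap against sparsity and population size, expecting it to widen as more cells share each decision.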